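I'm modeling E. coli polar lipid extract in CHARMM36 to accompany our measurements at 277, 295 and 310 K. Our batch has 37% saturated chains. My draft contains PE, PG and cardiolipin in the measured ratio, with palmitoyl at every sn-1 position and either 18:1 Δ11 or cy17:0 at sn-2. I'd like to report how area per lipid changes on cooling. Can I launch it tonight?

A quick run would probably exaggerate the shrinkage on cooling, because your draft is 50% saturated and lacks the minor chains that frustrate packing. Restore saturation by giving PG two cy17:0 tails, and offset the lost variety with non-native oleoyl (Δ9), whose kink is more central. Try 72% POPE, 23% of that PG and 5% cardiolipin (two 16:0, one oleoyl, one cy17:0), which is 39% saturated. Experience varies between labs, so check area, thickness and tail order against full-composition runs at each temperature, with microsecond replicates at 277 K.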